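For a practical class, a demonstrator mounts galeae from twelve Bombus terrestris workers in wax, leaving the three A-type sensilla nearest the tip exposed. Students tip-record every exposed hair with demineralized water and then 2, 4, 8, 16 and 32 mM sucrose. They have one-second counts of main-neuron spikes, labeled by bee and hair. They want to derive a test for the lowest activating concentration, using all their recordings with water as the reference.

Only hairs 1–3 were exposed, and these fire little to water. Write the count as N(c) = S(c) + W(c), the sum of sugar-driven and water-driven spikes. Then N(c) − N(0) = S(c) − [W(0) − W(c)].

The bracket matters on hairs 4–6, whose stronger, unsortable water firing is suppressed by solutes. Those hairs lay under wax, so here the difference approximates S(c).

Use every recording as planned. Fit concentration as a factor, with random intercepts for bee and hair within bee. Report the lowest step exceeding water after multiplicity correction, alongside the preceding step.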